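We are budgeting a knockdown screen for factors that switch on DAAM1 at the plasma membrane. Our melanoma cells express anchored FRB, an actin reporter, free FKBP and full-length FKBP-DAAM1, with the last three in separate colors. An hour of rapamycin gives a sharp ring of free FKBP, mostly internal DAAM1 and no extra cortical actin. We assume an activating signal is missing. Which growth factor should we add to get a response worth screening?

Your movies do not yet show that any signal is missing. The free FKBP ring confirms that the drug and anchor work, but DAAM1 hardly arrived, probably because filaments retain it. A screen built on this readout could pick up changes in retention and mislabel them as activation.

Establish delivery first. Record untreated cells, then disassemble actin with 500 nM latrunculin A in the presence of 1 µM rapamycin. Check at least once a minute. When DAAM1 reaches the perimeter and actin forms micron-sized spots, typically by 15–20 minutes, wash three times over no more than about three minutes. Use warm medium containing 1 µM rapamycin without latrunculin, and keep the cells in it. Start acquisition immediately to catch the first few minutes of regrowth.

Run a parallel dish without rapamycin. If recruitment increases peripheral actin while the central network fails to return, you have a response without any growth factor. Experience with this assay is narrow, so confirm it in your line, and recruit an assembly-defective mutant before attributing polymerization to DAAM1 itself.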